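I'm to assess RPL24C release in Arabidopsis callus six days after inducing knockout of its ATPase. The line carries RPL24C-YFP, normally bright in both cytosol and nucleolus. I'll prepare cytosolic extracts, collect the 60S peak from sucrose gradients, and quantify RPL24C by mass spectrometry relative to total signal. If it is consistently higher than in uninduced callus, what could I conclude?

Sick callus might yield less material, but normalizing to total signal deals with that.

More interesting is that I'm following the substrate itself in a compartment already full of it. A combined reading can mask growth in one pool when another stays put or shrinks. Root images combine free and bound RPL24C-YFP, and their cytosolic signal falls during a block, for unknown reasons.

Such masking requires both pools to reach the detector, though. Free RPL24C stays near the top of my gradient, far from the 60S peak, so I'll be measuring bound protein. A reproducible increase would mean that more of these particles carry RPL24C, supporting blocked release. I'll run the experiment as written and read a rise as retention.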